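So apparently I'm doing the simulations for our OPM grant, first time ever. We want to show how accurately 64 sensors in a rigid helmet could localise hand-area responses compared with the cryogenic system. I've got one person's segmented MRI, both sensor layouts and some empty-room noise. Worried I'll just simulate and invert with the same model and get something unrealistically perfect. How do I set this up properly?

Generate the data with a more detailed model than you invert with, and give each system its own realistic errors. MNE-Python, SPM and FieldTrip are all suitable.

1. Place the arrays realistically, with OPM sensing centres at least 6 to 8 mm from the scalp, plus the gaps a rigid helmet leaves, and cryogenic sensors about 20 to 40 mm away.

2. Simulate around 100 patches across the hand area on the full-resolution cortex, with radii of 3 to 10 mm and total moments of 10 to 30 nAm. Use a three-layer boundary element model.

3. Keep source strength and trial count identical between systems. Matching SNR would erase the benefit of closer sensors.

4. Add each system's empty-room noise, using different segments for the covariance. If you lack either recording, assume about 15 fT/√Hz for OPMs or 3 to 5 for cryogenic magnetometers. Add background brain activity from a few hundred random dipoles too, since OPMs also pick up more of that.

5. Perturb the geometry on each repeat. Start with 2 mm and 2° of whole-array coregistration error, then sweep from 0 to 5 mm. For OPMs, add roughly 1 mm position, 2° orientation and 3% gain errors per sensor.

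6. Invert with the unperturbed geometry, a single-shell model and a coarser source space. Dipole fitting suits a focal evoked response, while a beamformer is better for induced beta changes. Include your planned interference suppression, since it removes some signal.

7. Report median and 90th percentile distance from the true patch centre, over about 50 repeats per patch.

Run one noiseless, matched-model dipole first. It should localise almost perfectly, which checks your code. If the realistic version still gives submillimetre errors, compare its SNR with a real recording.

For the grant, plot localisation error against coregistration error for both systems, and state that it uses one anatomy. A modest OPM advantage would be credible with 64 sensors.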